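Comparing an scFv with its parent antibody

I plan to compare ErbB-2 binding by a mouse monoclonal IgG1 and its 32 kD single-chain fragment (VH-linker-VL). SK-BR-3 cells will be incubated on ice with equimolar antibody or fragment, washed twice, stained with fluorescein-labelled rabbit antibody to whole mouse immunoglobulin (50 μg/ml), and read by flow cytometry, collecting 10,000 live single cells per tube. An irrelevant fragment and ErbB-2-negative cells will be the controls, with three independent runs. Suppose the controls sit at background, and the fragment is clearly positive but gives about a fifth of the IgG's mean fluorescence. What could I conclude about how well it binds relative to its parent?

The secondary was raised against whole mouse immunoglobulin, so it mostly recognises constant regions, which the scFv lacks. Each bound fragment will therefore recruit far less fluorescein than each bound IgG, which could easily produce a fivefold gap with equal numbers bound. Neither the negative controls nor replication corrects for this.

You could conclude that the fragment binds ErbB-2-positive cells specifically, but not how well relative to its parent. To compare them, titrate each unlabelled protein against a fixed, subsaturating concentration of directly labelled parent IgG and compare the concentrations that halve the signal. Include the parent's Fab to separate loss of bivalency from weaker binding at each site.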